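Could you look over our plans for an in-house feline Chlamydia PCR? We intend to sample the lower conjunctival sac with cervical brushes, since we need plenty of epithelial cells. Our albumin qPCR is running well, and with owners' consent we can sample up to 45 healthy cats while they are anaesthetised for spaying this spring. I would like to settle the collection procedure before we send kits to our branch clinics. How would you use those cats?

I would use them to validate a small flocked swab, which is what I expect you will send out. It is gentler, easier to handle and should give you roughly five times more feline DNA. Stiff bristles help dislodge cells, but fit, retention and release also govern what reaches the PCR, and keeping the cat asleep doesn't close the gap.

1. Enrol all 45 to allow for dropping any with inflamed eyes or a positive Chlamydia result. For 80% power you need about 8 × (SD/difference)² + 2, so 34 would detect one cycle if the differences have an SD of 2.
2. Draw lots for which eye is swabbed, and brush the opposite one.
3. Freeze the tips dry at −20 °C and extract into 50 µL with a buccal kit, provided that will be your routine.
4. Run albumin in duplicate with standards, and confirm that diluting tenfold delays both sample types by about 3.3 cycles.
5. Calculate brush minus swab Ct for every cat, check normality and perform a paired t-test. Report (1 + E)^(mean ΔCt), where E is 1 for perfect doubling.

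Your brands may give a different margin. This also establishes only DNA yield, so you will need infected cats to assess diagnostic sensitivity.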